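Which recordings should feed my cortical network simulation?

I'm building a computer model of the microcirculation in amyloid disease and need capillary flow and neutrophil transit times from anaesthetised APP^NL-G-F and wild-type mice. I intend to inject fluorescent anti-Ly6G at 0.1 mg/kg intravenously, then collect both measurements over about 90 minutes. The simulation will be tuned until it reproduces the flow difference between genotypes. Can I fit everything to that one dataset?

You could end up tuning your simulation to a partly treated mouse, with too mild a flow deficit. That labelling dose increases cerebral flow in anaesthetised APP^NL-G-F animals within your recording window. No increase is detected in wild-types, so injecting both groups does not cancel it.

Why would a label do that? The likely explanation is that it weakens neutrophils' grip on vessel walls and so relieves capillary blocks, although a nonspecific antibody effect or drift during recording has not been excluded. Your decision doesn't depend on the answer, because flow recorded before injection precedes any effect of the label.

Results differ between labs, so test your preparation. Record baselines in model mice, give some the antibody and others an equal volume of vehicle, and compare their flow changes across 90 minutes. An extra rise with antibody means the label is shifting your input data.

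Collect resting flow first and use it as the fitting target. Then inject, gather your transit times, and enter them as measurements made after anti-Ly6G.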